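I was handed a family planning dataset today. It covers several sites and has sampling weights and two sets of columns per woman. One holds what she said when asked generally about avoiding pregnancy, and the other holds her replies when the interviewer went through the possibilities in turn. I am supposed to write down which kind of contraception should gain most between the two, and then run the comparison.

My first instinct is traditional, because who would leave out an implant? But she needn't forget it to omit it. She might not see it as something she is doing now, or might disclose only once she trusts the interviewer. Those explanations are untested, but naming methods can uncover plenty of modern use, sometimes doubling implant and injectable reports.

I also need a counting rule. I'll fix the classification and get weighted before-and-after shares for modern only (M), traditional only (T) and both (C). My modern gain is ΔM + ΔC regardless. If I keep each woman's most effective method, traditional use gains only ΔT, so I predict that modern gains more in percentage points. If I count everything, traditional use gains ΔT + ΔC, and modern may still keep pace. I'll report both and make sure the three changes sum to the drop in nonuse.

Other teams' findings are mixed, so I must check this here. I'll tabulate each method by site and interviewer, bearing in mind that an added yes isn't verified use.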